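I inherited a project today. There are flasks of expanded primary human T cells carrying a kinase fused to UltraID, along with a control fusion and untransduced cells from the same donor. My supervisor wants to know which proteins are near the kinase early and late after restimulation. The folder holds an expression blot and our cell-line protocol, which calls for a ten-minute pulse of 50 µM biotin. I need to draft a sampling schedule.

I should build the schedule around 500 µM biotin and windows of about two hours. Ten-minute snapshots at 50 µM are tempting, but in this cell type they could all come out blank.

Label accumulates, so each window needs its own culture. I will add aqueous biotin at 0, 2 or 4 hours after restimulation, then wash thoroughly and lyse two hours later. Sixteen hours would be my starting point for a general inventory, but here it would merge early and late neighbors. All flasks stay in regular medium, as starving them of biotin could disturb the very response I am following.

Nobody has pinned down the shortest workable time, so I will first blot both doses at 2 and 16 hours. I need the two-hour kinase lane to stand above its no-addition partner and differ from equally stimulated controls, with survival, CD69 and cytokine output intact.

I will also save total lysate from every window. Otherwise a protein that merely becomes more abundant could look newly recruited.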